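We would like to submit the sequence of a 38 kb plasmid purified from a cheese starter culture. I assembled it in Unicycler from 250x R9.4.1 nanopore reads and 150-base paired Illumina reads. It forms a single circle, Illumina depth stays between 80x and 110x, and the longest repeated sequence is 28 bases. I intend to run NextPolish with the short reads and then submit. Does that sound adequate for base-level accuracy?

Polishing with short reads alone is the standard finish, and its weakness is that it can miss errors wherever those reads cannot be placed uniquely. In a chromosome carrying multiple rRNA operons or insertion sequences, that is the reason to run medaka first and accept a temporary surge of homopolymer indels for NextPolish to clean up.

Your longest repeat, however, is 28 bases. A 150-base read crosses it with plenty of unique sequence to spare, and you have good depth around the entire circle. There is no hidden region for medaka to rescue, so go ahead as you intended.

Run NextPolish on the Unicycler sequence with the Illumina pairs. One round will probably suffice, and you can repeat it if it makes changes, up to four rounds. Then map the reads back and look for positions where they consistently contradict the consensus. Include the point where the circle joins, which is easiest to examine on a rotated copy. If the alignments agree throughout, submit the sequence.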